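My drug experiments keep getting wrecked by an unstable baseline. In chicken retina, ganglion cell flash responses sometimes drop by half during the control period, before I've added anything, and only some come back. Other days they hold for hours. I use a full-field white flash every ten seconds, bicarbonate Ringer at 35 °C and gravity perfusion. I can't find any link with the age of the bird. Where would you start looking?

I would look first for spreading depression. Chicken retina is very prone to it, and it would explain good and bad days with patchy recovery. Your perfusion is the next suspect, and it can also set off the waves.

The quickest test is to examine the moment of the drop in your existing recordings, looking at spontaneous firing and spike size as well as the flash response.

1. Spreading depression gives an abrupt burst followed by silence, with recovery over roughly 10 to 20 minutes. It travels at a few millimetres a minute, often as a visible milky front. Raise magnesium to about 2 to 3 mM, check that potassium is near 3 mM, cut cleanly with a fresh blade, and avoid pinching or pressing hard on the tissue. Corners tend to start waves even in raised magnesium, so cut a rounded piece without notches or slits, from an area that has never folded, even if it ends up smaller. How much shape alone helps is uncertain, so check whether waves begin at a corner, fold or grip mark. Magnesium also reduces NMDA currents and transmitter release, so keep it the same in control and drug solutions.

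2. Failing flow or oxygenation gives a gradual decline across cells together. Gravity flow slows as the reservoir empties or bubbles lodge, which shifts temperature and pH too. Use a constant-head reservoir and a bubble trap, run 4 to 6 ml/min through short, gas-tight tubing, and log bath temperature. Gas the Ringer warm so it doesn't release bubbles in the heater.

3. Tissue movement makes spikes shrink, so they fall below threshold and mimic a weaker response. Remove more vitreous, secure the tissue, and steady the suction so the bath level stays constant.

4. Adaptation gives a smooth decline from the first flashes, with spike size unchanged. Pause for five minutes to see whether it recovers, then use a tenfold dimmer flash or a 30-second interval.

Next time, use a rounded piece, the higher magnesium and constant flow, and settle for 45 minutes with the flashes running. If drops persist, try 30 to 32 °C. Add drug only after 15 minutes of responses stable within about 10%, and include a sham switch to plain Ringer, since changing reservoirs can itself disturb the baseline.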